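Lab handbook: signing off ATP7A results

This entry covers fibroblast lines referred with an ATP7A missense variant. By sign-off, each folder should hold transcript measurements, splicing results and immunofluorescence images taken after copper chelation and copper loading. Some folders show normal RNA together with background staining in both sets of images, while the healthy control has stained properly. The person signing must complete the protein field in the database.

Such images arise either when ATP7A is missing or when it is spread too thinly to see, because visibility depends on its accumulation in the trans-Golgi network.

1. Enter "unresolved" for now, because microscopy cannot separate these states. Normal RNA provisionally favours dispersal.
2. Run a Western blot with equally loaded healthy and ATP7A-deleted controls, because lysate reveals the total amount wherever it was located.
3. Enter "present, not Golgi-concentrated" for a normal band, since nothing has been lost.
4. Reserve "possibly unstable" for a reduced band, since that claim requires measured loss.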